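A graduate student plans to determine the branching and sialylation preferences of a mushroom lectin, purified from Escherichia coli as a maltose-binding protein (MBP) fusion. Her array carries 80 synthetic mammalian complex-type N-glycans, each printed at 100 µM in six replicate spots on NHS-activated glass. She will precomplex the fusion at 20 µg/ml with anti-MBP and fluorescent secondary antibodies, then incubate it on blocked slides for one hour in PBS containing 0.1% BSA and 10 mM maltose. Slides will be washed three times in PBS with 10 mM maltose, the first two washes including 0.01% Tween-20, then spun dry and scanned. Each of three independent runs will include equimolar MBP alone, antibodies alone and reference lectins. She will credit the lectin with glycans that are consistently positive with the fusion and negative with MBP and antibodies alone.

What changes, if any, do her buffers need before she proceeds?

Every ingredient in a binding buffer should have a job, and a free sugar deserves particular attention when the protein being tested is a lectin. Maltose is presumably included to occupy the binding site of MBP. But MBP recognizes maltose and related chains of glucose, which mammalian complex-type N-glycans do not contain. There is little on this array for maltose to block, and the MBP control would expose any unexpected binding anyway.

Now consider what it might do to the other half of the fusion. The lectin's preferences are unknown, and some lectins that recognize mannose also accept glucose. Concanavalin A is the familiar example, binding both maltose and the mannose core of biantennary N-glycans. If the mushroom lectin behaves similarly, 10 mM maltose would compete during incubation and discourage rebinding through all three washes. Weak interactions would tend to disappear first, so a broad specificity could look like a sharp preference for certain branches.

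Would her controls warn her? MBP alone and antibodies alone reveal false positives, whereas competition produces false negatives. Reference lectins show that the printed glycans are accessible, but their sensitivity to maltose says nothing about hers. Three runs would reproduce the same distortion.

The remaining ingredients give less reason for concern. BSA reduces nonspecific sticking and is not itself normally N-glycosylated. Tween-20 at 0.01% is mild, and leaving it out of the last wash avoids detergent residue. PBS lacks added calcium, which some lectins need, but many fungal lectins need no metal, there is no chelator, and nothing given points to such a requirement.

Maltose may well turn out to be harmless to this particular lectin. We can be quite sure, however, that it offers almost no benefit on this array, while any harm would be hard to recognize. She should omit it from the incubation and all washes, keeping the other ingredients as they are. If she eluted the fusion from amylose with maltose, she should also exchange it into plain PBS before use.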